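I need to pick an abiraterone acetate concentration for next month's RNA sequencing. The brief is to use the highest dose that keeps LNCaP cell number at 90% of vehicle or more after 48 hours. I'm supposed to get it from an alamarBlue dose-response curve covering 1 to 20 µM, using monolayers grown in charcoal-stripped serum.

Most people would fit the fluorescence and look for the 90% crossing. But at 10–20 µM, this drug drives the signal upward in androgen-deprived LNCaP monolayers while DNA and ATP stay level or sag slightly. I could approve a dose that actually misses my cutoff, and drug-only blanks would look fine.

I'll measure PicoGreen DNA at each dose, divide by vehicle DNA, and cross-check against ATP in matching wells. I'll choose the highest dose retaining at least 90% of the DNA, and confirm it by counting before committing to sequencing.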